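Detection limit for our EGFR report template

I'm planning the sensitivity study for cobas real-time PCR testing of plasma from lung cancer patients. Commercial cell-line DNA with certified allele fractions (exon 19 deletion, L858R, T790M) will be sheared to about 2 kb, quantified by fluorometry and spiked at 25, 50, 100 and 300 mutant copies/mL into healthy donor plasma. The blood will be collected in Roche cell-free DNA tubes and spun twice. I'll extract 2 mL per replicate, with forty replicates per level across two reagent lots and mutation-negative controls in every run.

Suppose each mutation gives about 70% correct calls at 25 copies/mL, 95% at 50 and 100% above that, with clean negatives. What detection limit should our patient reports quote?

By the usual 95% criterion, these results give a limit of about 50 copies/mL for the spiked material. Transferring that figure to patients assumes that a spiked copy is as likely to be recovered and amplified as a native one.

Donor plasma may differ from patient plasma in inhibitors and wild-type background, but with the same tubes and extraction this is probably a modest effect. Fragment length matters more. PCR counts only molecules that span the entire amplicon, whereas fluorometry and allele fraction count every copy, broken or not. The two counts nearly agree for long DNA, but circulating tumour DNA is mostly around 145–165 bp, far shorter than 2 kb.

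With random breakpoints, the intact fraction is approximately one minus amplicon length divided by fragment length. For an illustrative 100 bp amplicon, that is 95% at 2 kb but only about 30–40% at native length. A 2 mL sample at 50 copies/mL therefore holds about 95 usable spiked templates, against 30–40 from a patient. That is fewer than the spike supplies at 25 copies/mL, where only 70% of calls were correct. Extraction recovery also depends on length and cannot be assumed to offset the gap.

Patient reports should therefore not quote 50 copies/mL from this design. The real limit is likely to be roughly two to three times higher, perhaps 100–150 copies/mL, and may differ between mutations with amplicon length, but that estimate is not reportable either. The study should use DNA fragmented to about 150–170 bp, or nucleosome-digested reference material, with its size verified, and ideally be confirmed with diluted patient plasma quantified by digital PCR. The report should then quote the 95% limit measured for each mutation.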